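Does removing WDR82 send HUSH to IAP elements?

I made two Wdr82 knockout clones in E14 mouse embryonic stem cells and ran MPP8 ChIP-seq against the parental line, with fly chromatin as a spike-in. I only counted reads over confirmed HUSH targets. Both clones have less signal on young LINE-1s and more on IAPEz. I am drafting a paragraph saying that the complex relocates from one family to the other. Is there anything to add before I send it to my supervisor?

Best answer: MPP8 also sits on chromatin without HUSH, notably at TRIM28-bound LTRs like IAPEz. Even on confirmed targets, it can go up while the complex comes off, and spike-ins cannot reveal that. Tag endogenous TASOR, the defining subunit, and ChIP it in parental cells and both knockouts. Split your sites by TRIM28 binding and repeat family, then compare log2(knockout/parental) for both proteins. TASOR down with MPP8 up means less HUSH and more independent MPP8. For now, claim only altered MPP8 binding and leave HUSH at IAPEz unresolved.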